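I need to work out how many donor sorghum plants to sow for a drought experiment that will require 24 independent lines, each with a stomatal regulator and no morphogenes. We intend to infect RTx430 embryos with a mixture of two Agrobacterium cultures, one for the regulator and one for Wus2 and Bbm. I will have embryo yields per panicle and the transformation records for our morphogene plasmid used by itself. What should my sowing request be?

I could divide 24 by the rate in those records, but that rate describes a different job. Our plasmid now has to help cells that receive the trait from another culture, and a vector that works alone can fail at that. Limited evidence shows this for an Axig1:Wus2 vector. If ours behaves similarly, sowing extra plants may buy me nothing.

The PLTP-driven Wus2 and Bbm helper, pGL190, does work. With a reporter in RTx430, I can expect roughly 10–12 independent, morphogene-free events per 100 embryos. That suggests 200–240 embryos, but only provisionally, since batches vary and my gene isn't a reporter.

So I will split an early batch between our plasmid and pGL190, each mixed with the regulator culture, alongside single-culture controls. I will remove escapes and Bbm carriers by PCR and resolve siblings by adaptor-ligation PCR, because plant counts can overstate events more than twofold.

Ours stays if it matches pGL190, and I switch if only pGL190 works. I will request the pilot plants now, then size the main sowing as 24 divided by my measured events per embryo, divided by embryos per donor plant.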